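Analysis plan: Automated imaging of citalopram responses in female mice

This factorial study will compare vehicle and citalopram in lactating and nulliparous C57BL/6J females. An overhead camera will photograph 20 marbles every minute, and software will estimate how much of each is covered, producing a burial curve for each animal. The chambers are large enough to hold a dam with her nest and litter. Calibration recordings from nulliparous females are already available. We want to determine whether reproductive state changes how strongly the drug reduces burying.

Dams will be recorded without their litters. With pups present, they bury about one marble in 20, in familiar and unfamiliar cages alike. Finer imaging cannot reveal a decrease in behavior that barely occurs, and flat curves could make responsive dams appear insensitive.

1. We will equalize litters to six and record on postpartum day 10. Pups will stay warm in another room, where their ultrasonic calls cannot reach the dam. Separation time will be constant.

2. Because the supporting evidence comes from one laboratory, we will pilot untreated dams with and without pups. The difference in mean final counts will estimate the room for a drug effect. The calibration recordings will not supply the maternal baseline.

3. For 80% power within a state, each group will need about 16 × (SD / expected difference)² animals. The interaction will be powered separately, since it generally requires more.

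4. Animals will receive vehicle or citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing. This regimen can bring separated dams near the pups-present level without affecting nulliparous mice, so inactivity in the latter will not justify changing it.

5. Each mouse will acclimate alone for 30 minutes on 5 cm of sawdust before marbles are added. The primary outcome will be the number at least two-thirds covered at 20 minutes, verified by manual scoring.

6. After confirming that vehicle dams bury well above the pups-present level, we will model state, drug, and their interaction. A claim of altered responsiveness will require the interaction.

7. Sedation will be assessed by rotarod and activity within each state, because dams normally move less.

Maternal results will be reported as burying during pup separation in healthy dams. They will not be extended to baseline anxiety, single doses, or postpartum depression.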